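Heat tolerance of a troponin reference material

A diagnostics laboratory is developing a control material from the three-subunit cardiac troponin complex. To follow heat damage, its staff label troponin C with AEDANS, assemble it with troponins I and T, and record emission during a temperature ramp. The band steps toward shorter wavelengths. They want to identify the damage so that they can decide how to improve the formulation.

Calling this step aggregation could send the laboratory after solubility additives when the complex is actually coming apart. A detached subunit gives the dye its own environment, which may be less polar than the one in the assembly. Myosin essential light chain can behave this way, but the evidence is narrow and does not predict the direction for troponin C.

The deciding measurement is therefore labelled troponin C alone. Record its spectrum beside that of the unheated complex, matching buffer and free calcium and exciting at 365 nm. Calculate I450/I535 for both, then heat the lone subunit at the original rate.

If it starts bluer than the complex and shows no step, release is a plausible explanation. If it is redder or indistinguishable, release alone cannot account for the signal. If it has a similar step of its own, the dye may be reporting a change within troponin C.

Before reformulating to strengthen subunit binding, confirm that heated samples contain free troponin C and that suppressing aggregation leaves the midpoint unchanged.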